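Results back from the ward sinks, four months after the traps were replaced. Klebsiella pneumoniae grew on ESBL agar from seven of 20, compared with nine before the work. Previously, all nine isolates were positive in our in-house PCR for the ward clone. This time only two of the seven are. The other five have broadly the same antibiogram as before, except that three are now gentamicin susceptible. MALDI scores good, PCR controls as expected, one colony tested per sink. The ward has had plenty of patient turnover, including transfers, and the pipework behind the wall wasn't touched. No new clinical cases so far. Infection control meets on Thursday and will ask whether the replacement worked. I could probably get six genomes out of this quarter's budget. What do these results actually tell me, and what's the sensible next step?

Replacing the traps hasn't cleared ESBL Klebsiella from the sinks, and seven of 20 versus nine is no evidence of a reduction. The ward clone also appears to remain, most likely through regrowth from the untouched pipework.

You can't yet say it has declined, because one colony per sink can miss it in a mixed population. The other five isolates could be newly introduced strains, older residents you never picked or, less likely, the clone having lost the PCR target. Gentamicin susceptibility can't separate these, but check whether your target is on a plasmid, as both could be lost together.

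Before Thursday, run the PCR on a plate sweep and about ten colonies from each positive sink, resampling if necessary, and freeze the sweeps. Then sequence one original isolate, one current PCR positive and four negatives covering both gentamicin patterns. Close matches would mean the PCR is missing the clone, while unrelated genomes would show additional strains, possibly sharing its resistance plasmid.

I'd tell the committee that the reservoir persists, and that having no clinical cases is encouraging but doesn't exclude silent carriage. Recommend splash precautions, keeping supplies away from sinks, inspecting the pipework and monthly resampling, and discuss patient screening. Another trap change alone is unlikely to help.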